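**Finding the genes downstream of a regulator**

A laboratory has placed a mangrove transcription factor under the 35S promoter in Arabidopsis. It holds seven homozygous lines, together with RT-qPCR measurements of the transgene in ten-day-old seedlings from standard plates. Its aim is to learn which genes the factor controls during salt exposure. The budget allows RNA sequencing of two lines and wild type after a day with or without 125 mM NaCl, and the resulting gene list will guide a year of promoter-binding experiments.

The gene list will be informative only if the regulator is still expressed in the salt-treated samples. Measurements from standard plates cannot establish this, because stress can alter both 35S activity and transcript survival. A line that loses the transcript may resemble wild type, and real targets will then be missed. Choose the lines by their expression in salt before paying for sequencing.

1. Give all seven lines and wild type either 125 mM NaCl or a mock treatment, using the age and duration intended for sequencing. Collect at least three independent pools of each.
2. Run RT-qPCR for the transgene and for references confirmed to be stable in salt. Subtract the mean reference Ct from the transgene Ct to obtain ΔCt.
3. Compute each line's retention as 2^−(ΔCt in salt − ΔCt in mock). Values near one indicate stability, while a rise of two cycles means that about a quarter remains. Weigh any decline against the spread among pools.
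4. Select the two lines with the lowest ΔCt in salt, and report retention with the sequencing results.
5. Pass over a line that declines alone, since its insertion site is the likely cause. If independent lines decline together, test an unrelated reporter with the same promoter and terminator.
6. If the reporter holds steady, search the transgene for sites complementary to stress-induced Arabidopsis microRNAs, including those with no known link to its family. Disrupt candidates with synonymous substitutions and make new lines.
7. Compare original lines, recoded lines and wild type under both treatments. Confirm that the recoded transcript persists and that proposed targets follow its abundance.

Support for this problem is limited to a single gene under salt, and microRNA cleavage remains unproven. Recoding and new insertion sites can also change expression for other reasons. The paired measurement should be routine, whereas recoding should wait for an observed decline.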